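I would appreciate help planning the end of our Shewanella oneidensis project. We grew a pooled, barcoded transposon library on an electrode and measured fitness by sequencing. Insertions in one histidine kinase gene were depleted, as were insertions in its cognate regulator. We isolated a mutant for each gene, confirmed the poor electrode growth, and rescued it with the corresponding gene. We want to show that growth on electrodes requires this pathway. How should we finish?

Each library mutant carries one insertion, so your hits may still make the other protein of the pair. That leftover protein could itself reduce fitness, and complementation would rescue this too. Such effects are poorly documented, so test yours directly.

Construct unmarked deletions of each gene and of both together, then measure electrode growth alongside the wild type. Claim a requirement only if the double is impaired and restoring both genes rescues it. If its confidence interval excludes a meaningful loss, the pathway is dispensable under your conditions, despite the two hits.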